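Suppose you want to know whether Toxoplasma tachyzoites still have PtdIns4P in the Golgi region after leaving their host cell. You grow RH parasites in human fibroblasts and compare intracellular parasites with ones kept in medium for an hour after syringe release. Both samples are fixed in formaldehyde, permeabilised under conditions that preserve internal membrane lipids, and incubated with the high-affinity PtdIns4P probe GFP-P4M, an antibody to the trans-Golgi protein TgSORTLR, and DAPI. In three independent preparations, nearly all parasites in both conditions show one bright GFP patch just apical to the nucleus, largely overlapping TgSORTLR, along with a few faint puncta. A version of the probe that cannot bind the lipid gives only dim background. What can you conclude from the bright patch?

The observation is a single bright patch just apical to the nucleus, which is where the tachyzoite Golgi lies, and it largely overlaps TgSORTLR. It appears in nearly all parasites, in both conditions and in three preparations, so an occasional staining accident is an unlikely explanation.

A high-affinity lipid probe can mislead when expressed in living cells, because it may shield its target from turnover or disturb the compartment. Here it is applied after fixation, so it cannot have maintained a Golgi pool during the hour outside the host. That concern does not apply.

The probe might instead stick nonspecifically to a membrane-rich region. The nonbinding version gives only dim background, however, which argues that the patch needs the lipid-binding site. It also argues against autofluorescence or bleed-through in identically stained samples. P4M is selective for PtdIns4P, making that lipid the straightforward explanation.

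Host Golgi could contribute signal around intracellular parasites, but it would hardly produce one patch beside each parasite nucleus, overlapping a parasite marker, and persist after release. Formaldehyde does not immobilise lipids well, yet the permeabilisation preserves internal membranes, and there is no evident reason for redistribution to create the same focal pattern so consistently. The nearby apicoplast and endosomal compartments cannot all be separated by light microscopy, but the question concerns only the Golgi region.

The pattern does not establish equal amounts of lipid in the two conditions, or whether the same molecules persist rather than being replaced. Nor do the faint puncta show that other pools are small, since accessibility to the probe can differ. None of that weakens the evidence for presence.

I conclude that tachyzoites still have a probe-accessible pool of PtdIns4P in the Golgi region, at or close to the trans-Golgi, one hour after syringe release, as they do inside the host cell. I am confident in that qualitative reading, and it needs no further control.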